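Seeing forearm oxygen fall slowly beneath an inflated cuff, you might hastily blame a leak. But a time-domain optical instrument can report a much gentler fall than a continuous-wave one, possibly because they handle light scattering differently. An expectation learned on one kind of subject or device can give a false diagnosis on another.

Exercise.

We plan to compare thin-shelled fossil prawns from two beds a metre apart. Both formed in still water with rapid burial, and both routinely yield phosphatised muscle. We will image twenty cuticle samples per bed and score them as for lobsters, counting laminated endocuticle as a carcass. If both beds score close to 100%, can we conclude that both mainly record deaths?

Solution. The scoring reads shell structure, yet was devised for a much heavier shell, so it risks making prawns seem more lobster-like than they are. Lobsters stand where the continuous-wave instrument stood, and "laminated, so dead" matches "slow, so leaking". A bed of moults could score the same as a bed of corpses.

On the little evidence available, prawn moults can indeed be laminated right down to the fine inner layers, perhaps because they resorb less. The scores therefore cannot make carcasses even probable.

Reclassify whole specimens under visible and 365 nm light, counting those with muscle as carcasses. Verify apparent absence with spectra from several spots, compared with known muscle and cuticle from these beds. Count well-exposed, muscle-free bodies as moults, most securely when they lack the carapace but are otherwise articulated, and leave doubtful ones unassigned.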